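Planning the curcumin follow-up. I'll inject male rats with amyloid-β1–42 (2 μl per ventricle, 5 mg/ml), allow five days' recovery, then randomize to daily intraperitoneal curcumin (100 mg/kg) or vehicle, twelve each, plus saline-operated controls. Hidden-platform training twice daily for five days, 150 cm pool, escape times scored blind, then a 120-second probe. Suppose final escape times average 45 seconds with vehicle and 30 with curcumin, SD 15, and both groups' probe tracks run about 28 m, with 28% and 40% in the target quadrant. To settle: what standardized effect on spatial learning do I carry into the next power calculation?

Let's start with what the stopwatch measures: distance swum divided by speed. We could get 30 seconds instead of 45 with no learning benefit if curcumin rats simply swam faster, and both ventricular injections and daily dosing could plausibly affect movement. But we would need them to be roughly 50% faster to explain the whole gap.

If that were happening, we would expect longer probe tracks with curcumin and similar quadrant shares. Instead, both groups cover 28 m in 120 seconds, or about 23 cm/s. The probe comes just after training, so a large speed difference confined to training is unlikely. We also have 40% in the target quadrant against 28%, with chance at 25%. Faster swimming alone would not concentrate the search there, so we can reasonably read the shorter escapes as better spatial learning.

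That leaves us with (45 − 30)/15, so we carry forward Cohen's d = 1.0, or about 0.97 after small-sample correction. We would need about 17 rats per group for 80% power at a two-sided 5% level. Twelve per group gives a wide interval, roughly 0.15 to 1.85, so if we want a cushion, planning for 0.7 takes about 34 per group.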